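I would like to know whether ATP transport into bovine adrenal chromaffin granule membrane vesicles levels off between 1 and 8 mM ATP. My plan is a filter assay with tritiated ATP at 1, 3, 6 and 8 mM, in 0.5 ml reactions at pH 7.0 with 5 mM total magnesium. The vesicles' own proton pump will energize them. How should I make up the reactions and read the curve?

Most people would prepare one KCl master mix and vary only the ATP. Here that can mislead you, because the chloride concentration that gives the most uptake climbs with ATP. A mix that suits your lowest point is short of chloride for your highest, which could look like saturation. A generous dose is worse, as transport is almost gone beyond about 50 mM chloride. Nobody knows why, but loss of membrane potential does not account for it. Most of the potential signal survives, and converting the pH gradient into potential does not bring transport back.

1. Give each ATP level its own chloride. Interpolate with KCl ≈ 5 + 15 × (ATP − 1)/7, with both in mM. Your four points need about 5, 9, 16 and 20 mM.
2. Supply magnesium as 5 mM magnesium acetate. Magnesium chloride would add 10 mM chloride by itself. Count any chloride from the buffer and vesicle stock toward your totals.
3. Equalize salt with potassium gluconate, adding 15, 11, 4 and 0 mM in the same order. Up to 0.1 M spares ATP uptake.
4. Hold pH 7.0 with a buffer free of phosphate and sulfate. About 3 mM of either cuts transport in half.
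5. Maintain ATP with 0.5 mM creatine phosphate and 10 units of creatine kinase per reaction. Do not use the pyruvate kinase system, since roughly 20 µM phosphoenolpyruvate also halves transport.
6. Run triplicates, each condition with matching blanks containing 1 µM concanamycin B to block the pump. Filter while uptake is still linear with time, then wash and count.
7. Subtract the blanks and convert counts to ATP using each mixture's specific activity.

Plot the rates with their chloride concentrations marked, and judge whether transport levels off from this chloride-matched curve.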